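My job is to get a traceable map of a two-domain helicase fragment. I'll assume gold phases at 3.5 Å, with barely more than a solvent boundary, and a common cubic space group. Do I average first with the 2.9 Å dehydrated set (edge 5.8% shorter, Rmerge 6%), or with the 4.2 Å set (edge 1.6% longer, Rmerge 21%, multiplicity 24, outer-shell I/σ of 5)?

My hand goes to the sharper data, but that sharpness came with a large physical change. I would be asking one rotation and translation to map the whole of one object onto another. If anything has flexed in between, there is no right answer for the program to find, and the average blurs both.

Losing about 16% of the cell volume could easily have closed these two domains on each other. I don't know that it has, and even a failed run would only suggest it. Still, my mask is too crude to handle them individually, so I risk wasting the little phase information I have.

The other set is better than it looks: 21% divided by √23 gives an Rpim near 4.4%. I'll start there, because the cell is close. First comes density modification, then trial helices and a mask, then DMMULTI with a near-identity operator and only amplitudes and sigmas from the partner. If connectivity improves, I'll carve out each domain's density and search the 2.9 Å data with it, avoiding the errors of my rough coordinates. If one domain searches badly, I'll suspect a hinge within it.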